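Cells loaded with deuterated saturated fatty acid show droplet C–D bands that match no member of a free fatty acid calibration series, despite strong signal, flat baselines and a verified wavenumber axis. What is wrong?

Most likely the standards are in the wrong physical state. C–D band shape depends on chain order and neighbors, and droplets rich in saturated chains can be highly ordered. Free palmitate-d31 and oleic acid can miss that shape across the series, probably because they mix poorly unless the blend is mostly oleic and fluid.

- Address packing first. For palmitate-d31, mix DPPC-d62 with 0 to 8 parts DOPC in chloroform, dry on calcium fluoride, and check that several positions agree at the cells' temperature. Although droplets store mainly triglycerides, these phospholipids can cover nearly the whole cellular range, with palmitate-loaded droplets near pure DPPC-d62. Confirm the match, especially for live cells or other labels.
- Ordered and fluid lipid may coexist within the focus. Fit a nonnegative combination of solid and melted references instead of seeking one match.
- Cells may have desaturated the label, especially stearate. With a perdeuterated chain, look for a weak band near 2250 cm⁻¹ that falls with SCD1 inhibition, and add a deuterated oleate reference if it appears.

The quickest test is to fit your existing spectra with solid and melted standards together and inspect the residual. A good fit suggests mixed phases, errors in width or position suggest the wrong environment, and a leftover 2250 band suggests desaturation.

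Report droplets peaking at lower wavenumber than pure DPPC-d62 as out of range. The matching deuterated triglyceride at roughly 5 to 50% in triolein, melted to mix and then equilibrated, is also worth trying.

If the mismatch persists, extract the lipids, isolate the triglycerides by TLC and record them over a temperature series. That gives you a calibration with the cells' own composition.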